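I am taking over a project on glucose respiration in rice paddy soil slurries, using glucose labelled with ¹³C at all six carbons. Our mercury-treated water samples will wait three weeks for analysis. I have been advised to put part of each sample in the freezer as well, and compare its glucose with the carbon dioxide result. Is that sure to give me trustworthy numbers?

Without it, ¹³CO₂ formed on the shelf would pass for soil respiration. Poisoned seagrass slurry samples given sucrose sometimes show signs of lingering metabolism, so mine deserve checking.

Yes, it exposes impossibly high values. It cannot certify the rest, because some consumed glucose becomes biomass and other products, and its users haven't tested it against mercury alone.

I will confirm dosing and mixing, freeze a portion immediately at every sampling from zero onwards, and assay glucose. Vials with excess inorganic ¹³C above six times the molar glucose loss, allowing for measurement error, will be excluded and listed.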